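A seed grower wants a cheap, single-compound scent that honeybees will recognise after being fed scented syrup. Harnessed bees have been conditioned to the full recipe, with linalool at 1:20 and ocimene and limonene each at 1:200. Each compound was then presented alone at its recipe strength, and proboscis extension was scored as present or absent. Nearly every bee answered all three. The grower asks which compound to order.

Ordering the cheapest could mean buying the one bees remember least. Suppose extension occurs when a drive, rising with both memory and concentration, crosses a threshold. At high concentration even weak memories cross it, so unequal memories score alike. Lower the concentration, and weak memories fall short first. Therefore test all three at one dilution, about a tenth of the weakest training concentration: 1/200 × 1/10 = 1/2000. Confirm in separate bees that each is learnable there, then shortlist whichever keeps its response rate nearest the blend's.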